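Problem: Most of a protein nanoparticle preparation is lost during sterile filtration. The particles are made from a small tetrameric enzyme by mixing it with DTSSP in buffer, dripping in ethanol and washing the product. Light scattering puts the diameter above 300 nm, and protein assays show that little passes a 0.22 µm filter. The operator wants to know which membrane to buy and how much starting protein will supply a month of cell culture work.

The DTSSP is already in the vial when the ethanol arrives. At that stage it can enlarge particles as its dose rises, probably by permanently joining clusters that would otherwise separate. Another membrane of the same pore size is unlikely to rescue oversized particles, so change the order of preparation first.

1. Dissolve the enzyme at about 3 mg/mL in phosphate-buffered saline, leaving out DTSSP.
2. Stir 1 mL at 600 rpm at room temperature and add 4 mL of absolute ethanol at 1 mL/min.
3. Spin at 15,000 × g for 15 minutes and remove the supernatant.
4. Sonicate the pellet into 1 mL of amine-free buffer.
5. Only now add DTSSP to 5 mM, and stir for one hour at 4 °C.
6. Quench for 15 minutes with 30 mM Tris, pH 7.4.
7. Spin at 20,000 × g for 30 minutes at 4 °C and sonicate into fresh buffer.

Size the old and new preparations in the same aqueous buffer, and look for clumps by electron microscopy. Check that the product falls apart into monomers on a reducing gel. Also assay the recovered protein, since unfixed cores may dissolve at step 4. If they do, restore only the smallest early dose that keeps them intact.

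A diameter of roughly 200 nm is a reasonable hope, but that is still close to the pore rating. Filter a small portion before ordering supplies. Calculate the starting protein as the mass you need divided by the product of the fractional recoveries from preparation and filtration. If filter losses remain high, prepare the particles aseptically from filtered solutions.

The evidence for this size effect is limited to one protein with DTSSP, so confirm it with replicate batches of your enzyme before scaling up.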